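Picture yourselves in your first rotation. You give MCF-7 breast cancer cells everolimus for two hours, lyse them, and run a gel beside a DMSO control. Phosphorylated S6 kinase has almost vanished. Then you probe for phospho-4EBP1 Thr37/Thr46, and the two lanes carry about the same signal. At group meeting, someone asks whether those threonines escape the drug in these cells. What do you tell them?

Tell them you can't know yet. Your antibody accepts a phosphate on either threonine or on both, so removing just one leaves the protein visible.

Roughly, the band's fold change is f times the single form's fold change, plus one minus f times the double form's, where f is the single form's share of starting signal. One term can climb as the other sinks. We have little direct evidence of how often they cancel, so test your own cells.

Label them by SILAC, light for DMSO and heavy for everolimus. Combine equal protein, digest with trypsin, and fish out the peptide carrying both threonines with that very antibody. Its broad binding now helps you, because it collects both forms, and a mass spectrometer displays them 80 daltons apart.

Each has its own light and heavy pair. Take heavy over light, divide by that ratio for an unmodified 4EBP1 peptide captured on other beads, and report two answers. Don't read occupancy from the heights of different forms, since they may be captured and ionised unequally. And to say which threonine kept its phosphate, you'll need MS/MS.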